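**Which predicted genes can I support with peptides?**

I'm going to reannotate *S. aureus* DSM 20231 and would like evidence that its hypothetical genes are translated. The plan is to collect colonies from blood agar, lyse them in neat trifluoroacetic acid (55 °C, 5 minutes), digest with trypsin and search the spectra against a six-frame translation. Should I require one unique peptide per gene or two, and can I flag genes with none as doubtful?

**Best answer:** Your extraction matters more than that threshold. With colonies of this strain, acid lysis costs roughly two thirds of the peptide identifications available from bead-beating. Expressed genes could go unsupported under either rule. You would get no warning from routine checks, since nothing grows from the lysate and its protein reading looks broadly normal.

Prepare the samples this way instead:

1. Wash the equivalent of 2 mL of cells at OD600 = 1 in PBS, and take them up in 500 µL of buffered 8 M urea. Do not heat it.
2. Bead-beat with 0.1 mm silica for 3 × 45 seconds at 6.5 m/s, with 90-second pauses.
3. Spin for 5 minutes at 10,000 × g, retain the supernatant and verify inactivation on plates.
4. Capture 20 µg of protein on SP3 magnetic beads, wash, reduce and alkylate. Digest overnight at 37 °C with 1:50 trypsin, then acidify and desalt.

Search these data with false discovery control, and inspect single-peptide matches individually. A real gene may be silent on blood agar, so keep unmatched predictions and report them as "not detected".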